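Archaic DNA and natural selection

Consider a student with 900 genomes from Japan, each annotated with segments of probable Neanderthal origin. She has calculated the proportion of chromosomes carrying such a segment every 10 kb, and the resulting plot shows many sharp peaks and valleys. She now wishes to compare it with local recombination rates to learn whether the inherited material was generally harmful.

Sharp detail need not be accurate. For old, rare ancestry, different callers' averages match weakly over tens to hundreds of kilobases and closely only beyond several megabases. Low recombination also leaves longer, more detectable segments, so some callers and thresholds yield negative correlations that mimic beneficial introgression. Bias is the likely cause, although this remains unconfirmed.

She should put maps from several callers and thresholds on one grid, apply the maximal overlap Haar wavelet transform, and correlate their coefficients at each scale. Only where the maps agree, and their correlations with recombination are consistent, should she consider selection.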